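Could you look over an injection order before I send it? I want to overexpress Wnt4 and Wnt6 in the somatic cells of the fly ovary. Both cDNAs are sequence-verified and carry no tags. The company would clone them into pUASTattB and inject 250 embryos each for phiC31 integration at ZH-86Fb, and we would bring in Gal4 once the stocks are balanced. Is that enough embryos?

Change the vector first. Order both in an attB UAS backbone with gypsy insulators flanking the cassette. In plain pUASTattB, these Wnts can kill injected animals without Gal4, probably because the hsp70 promoter leaks. Extra embryos, diluted DNA and cooler rearing may then yield nothing, whereas insulation can recover lines.

Evidence for this remedy is limited, and labs differ on the related ligand Wg, which sometimes works in pUASTattB. Check yours by injecting your 250 alongside a harmless control. If only the Wnt batches die as larvae or pupae, redesign before reinjecting.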